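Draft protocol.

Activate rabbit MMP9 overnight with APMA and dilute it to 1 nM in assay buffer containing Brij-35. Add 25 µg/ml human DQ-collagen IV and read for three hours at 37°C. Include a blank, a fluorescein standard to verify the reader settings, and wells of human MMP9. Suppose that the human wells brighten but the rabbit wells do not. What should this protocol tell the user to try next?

Comments. Wrong optical settings would be most people's guess, but the standard already checks those.

Your positive control comes from a different species than your test enzyme. Such a control shows that the substrate can be cut, but not that the test enzyme ought to cut it, since related enzymes may differ in their preferences.

A user could therefore throw away sound rabbit enzyme. That is only a possibility for rabbit, suggested by a thinly documented and unexplained result: at 1 nM, human MMP9 digests this collagen, whereas mouse MMP9 reportedly does not, despite being active. As those two aren't interchangeable here, change the substrate before replacing the enzyme.

1. Test the same rabbit preparation at 1 nM on 25 µg/ml DQ-gelatin for 30 minutes, with a blank and 0.25 nM human enzyme.
2. If only the human enzyme responds, investigate the rabbit enzyme's activation and quality.
3. If both respond, record the failure as specific to the collagen pairing, and compare the species on gelatin, just as for mouse MMP9.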